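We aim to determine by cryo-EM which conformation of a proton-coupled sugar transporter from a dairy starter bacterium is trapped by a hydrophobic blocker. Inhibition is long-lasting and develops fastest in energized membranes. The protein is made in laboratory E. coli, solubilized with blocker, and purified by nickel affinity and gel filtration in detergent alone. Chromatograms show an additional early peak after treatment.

A hasty analysis could present an empty resting transporter as the trapped state, and a host assembly as its oligomer. Durable inhibition in membranes need not carry through extraction and washing, and the early peak settles neither question.

The primary sample will therefore receive blocker after gel filtration, at 100 µM and in excess over protein, for two hours on ice. Binding may well proceed without energization. A matched portion will receive solvent only.

Both portions will be reconstructed independently, starting from ligand-free models. We will call a conformation inhibitor-bound only when its pocket contains density that fits the compound.

Before imposing symmetry, we will examine the early peak for color, additional bands, and E. coli peptides. If it contains a uniform host complex that helps alignment, we will retain both the extraction dose and the final dose, and assess whether the partner distorts the transporter.

This reasoning rests on limited structural evidence, and results elsewhere are mixed. Whoever processes the data should use the paired maps to check whether it applies here.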